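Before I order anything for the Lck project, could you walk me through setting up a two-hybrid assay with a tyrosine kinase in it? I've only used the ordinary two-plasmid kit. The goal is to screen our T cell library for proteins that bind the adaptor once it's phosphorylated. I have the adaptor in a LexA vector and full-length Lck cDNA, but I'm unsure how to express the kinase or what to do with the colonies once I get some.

I'd express Lck from a methionine-repressible MET25 cassette on your bait plasmid, so the library transformation stays routine and you can limit toxicity. A third plasmid makes kinase removal easier, but check your free markers, since reporters often occupy HIS3 and URA3.

Remove Lck's N-terminal membrane anchor and add a nuclear localisation signal and a tag. Make a matching K273R dead version. Yeast lack Csk, so the activating Y505F mutation is usually unnecessary.

Before screening, immunoprecipitate the bait and blot for phosphotyrosine with active and dead Lck. Test a known SH2 partner if you have one. If phosphorylation is poor, try fusing the kinase domain to the bait. With a HIS3 reporter, titrate 3-AT from 0 to 50 mM using empty prey with Lck on, since phosphorylation can cause autoactivation.

Grow with 1 mM methionine, then screen a few million transformants without it, picking colonies over days three to seven. Restreak, confirm with lacZ, and rescue and sequence the prey plasmids.

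Retransform each distinct prey against bait with active Lck, bait with dead Lck, and an unrelated bait with active Lck. Keep those positive only in the first, using dead Lck because MET25 is leaky. Expect SH2 proteins, then map their sites with tyrosine-to-phenylalanine mutants and confirm by co-IP from stimulated Jurkat cells.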